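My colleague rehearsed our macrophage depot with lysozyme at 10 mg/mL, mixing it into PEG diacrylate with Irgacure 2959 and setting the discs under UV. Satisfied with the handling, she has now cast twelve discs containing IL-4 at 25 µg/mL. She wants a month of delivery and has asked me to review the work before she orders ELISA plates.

These discs may release under 2% of their IL-4 in detectable form. Curing radicals probably consume a small amount of protein, a loss that concentrated lysozyme conceals. She should recast without protein, using 10% PEG diacrylate and 5% 3-sulfopropyl acrylate potassium salt, whose negative charge slows IL-4 release. After five days of washing in PBS, she should sterilise, rinse and soak each disc in five times its cast volume of 2 µg/mL IL-4 for 24 hours at 37 °C. Her next rehearsal should use IL-4 itself at that dose.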